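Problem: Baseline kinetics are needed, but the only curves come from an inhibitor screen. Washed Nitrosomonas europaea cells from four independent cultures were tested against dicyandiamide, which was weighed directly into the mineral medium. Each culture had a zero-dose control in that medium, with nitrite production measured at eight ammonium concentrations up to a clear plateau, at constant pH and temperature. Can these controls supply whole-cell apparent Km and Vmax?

Check first what the control cells were exposed to. Here the inhibitor went straight into the medium, so the controls contain no carrier solvent and can be used as they are.

Fit v = Vmax × S/(Km + S) to each culture's control curve, where v is rate and S is substrate concentration. Report each parameter's mean and 95% confidence interval, which for four cultures is mean ± 3.18 × SD/2. Give the pH and temperature, and say whether Km refers to total ammonium or free ammonia.

Reuse becomes a problem when compounds are delivered in dimethyl sulfoxide (DMSO). At 0.1%, it can lower both parameters by roughly a tenth to a third while growth stays normal, and Nitrosospira multiformis appears more sensitive than N. europaea. Findings differ among laboratories, so if a later screen uses DMSO, check its controls against solvent-free curves from the same cultures. The present data need neither a correction nor an extra experiment.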